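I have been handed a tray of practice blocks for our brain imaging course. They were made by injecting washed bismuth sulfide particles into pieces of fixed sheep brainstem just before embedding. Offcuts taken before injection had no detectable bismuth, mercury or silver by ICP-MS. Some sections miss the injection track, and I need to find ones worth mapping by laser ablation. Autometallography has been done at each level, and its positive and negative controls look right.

I should map the neighbours of the stained sections and skip the rest. I would hesitate with donor tissue, where metal of unknown chemical form can escape the stain and still appear in a map. But we put this metal in ourselves, as a sulfide that develops readily, and fixed tissue cannot metabolise it. The stain's greater sensitivity therefore makes it a sound screen. With no silver in the starting material, I can also read the grains as bismuth without a removal control. I'll book the most heavily stained levels first.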